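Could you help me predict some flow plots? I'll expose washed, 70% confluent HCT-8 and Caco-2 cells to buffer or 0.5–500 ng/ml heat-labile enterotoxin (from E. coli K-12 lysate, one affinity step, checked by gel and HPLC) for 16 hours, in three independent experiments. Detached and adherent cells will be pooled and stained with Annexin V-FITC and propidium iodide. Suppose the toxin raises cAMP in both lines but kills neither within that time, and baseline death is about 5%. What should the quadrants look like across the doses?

I start by wondering whether something carried over from the lysate could kill cells even though the toxin does not. Lipopolysaccharide is the obvious candidate, because a gel and HPLC would not exclude it. But even at a rough allowance of 1–10% of the toxin's mass, the top dose would deliver only 5–50 ng/ml. These intestinal lines respond weakly to endotoxin and generally tolerate far more without dying. K-12 also lacks the potent cytotoxins of pathogenic strains, so a minor protein contaminant is unlikely to produce visible death in 16 hours.

Then I think about harvesting. Both lines adhere firmly, and scraping or prolonged trypsinisation can make healthy cells stain. To create a false dose response, raised cAMP would have to make them appreciably more fragile. It may change ion transport and cell shape, but I see little reason for it to expose phosphatidylserine or admit propidium iodide. Handling damage should be similar across doses, and pooling the floating and attached cells prevents any change in adhesion from biasing the sample. Gentle detachment and washing into calcium-containing binding buffer should be enough.

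I therefore expect the plots to look essentially like the buffer control at every dose from 0.5 to 500 ng/ml, in both lines. With Annexin V on the horizontal axis and propidium iodide on the vertical, about 95% of cells should sit in the lower-left, viable quadrant. The remaining 5% or so should fall mostly in the lower-right, early apoptotic quadrant and the upper-right, late apoptotic or necrotic quadrant, with very few in the upper left. The two lines may divide that small fraction differently, and experiments may vary by a few percentage points, but there should be no progressive movement to the right or upwards as the dose rises.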